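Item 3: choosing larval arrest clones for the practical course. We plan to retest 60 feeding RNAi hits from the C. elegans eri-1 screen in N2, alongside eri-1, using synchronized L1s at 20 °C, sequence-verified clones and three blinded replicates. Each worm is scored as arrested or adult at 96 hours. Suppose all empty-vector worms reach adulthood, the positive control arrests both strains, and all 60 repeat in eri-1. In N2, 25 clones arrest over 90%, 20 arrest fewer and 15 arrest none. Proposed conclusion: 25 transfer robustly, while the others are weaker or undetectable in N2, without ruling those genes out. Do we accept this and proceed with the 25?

What gets recorded is whether a worm fed a given clone has become an adult by 96 hours. What the course needs is a set of clones that reliably give a visible developmental block in N2. Those are very nearly the same thing, provided that the failure to mature comes from the clone and repeats from one experiment to the next.

Poor plates or a slow batch of larvae could imitate arrest, but every empty-vector worm reached adulthood. At 20 °C, 96 hours is also well beyond the time an L1 normally needs, so a slight delay would not be counted. Offspring could be present by then and be mistaken for arrested worms, but that should have produced apparent arrests on the control plates too. Sequence verification settles clone identity, and three blinded replicates make scorer expectation or one lucky run an unlikely explanation for arrest above 90%.

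A single endpoint cannot separate permanent arrest from very severe delay. That would matter for a claim about mechanism, but students scoring at the same time will see the same phenotype either way.

The more tempting leap would be from no arrest in N2 to no requirement for the gene. That assumes adequate knockdown, which you have not measured. The positive control shows that feeding RNAi works in N2, though not that every target is depleted enough, and eri-1 is more sensitive to RNAi. However, your conclusion avoids that leap. It calls the other 35 weaker or undetectable in N2 and leaves the genes open. Their repetition in eri-1 also shows that the clones have not simply stopped working. Measuring transcripts might help explain the difference between strains, but it would not change which clones you hand to a class.

Accept the conclusion as worded and proceed with the 25.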